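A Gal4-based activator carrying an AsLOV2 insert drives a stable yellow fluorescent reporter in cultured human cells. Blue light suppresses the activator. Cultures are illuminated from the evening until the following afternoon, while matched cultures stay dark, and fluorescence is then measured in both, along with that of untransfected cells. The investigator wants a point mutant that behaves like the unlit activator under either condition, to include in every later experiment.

A stable reporter sums production over the whole exposure, so signal ≈ background + rate × time. Therefore R = (dark − background)/(light − background) estimates the ratio of production rates, and any persistent light response appears in it. C450V blocks adduct formation, yet signaling can continue, possibly through photoreduction, leaving R around twenty in a strong switch. Lit-mimicking I532E/A536E can do likewise. Choose Q513L, which disrupts the downstream relay to the Jα helix. Findings vary between labs, so verify under your full exposure that R is near one and output matches the dark parent's.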